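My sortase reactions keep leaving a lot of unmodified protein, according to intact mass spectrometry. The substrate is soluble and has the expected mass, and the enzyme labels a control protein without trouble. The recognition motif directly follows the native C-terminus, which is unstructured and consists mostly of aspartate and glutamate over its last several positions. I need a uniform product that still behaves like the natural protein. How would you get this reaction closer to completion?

Most people would first add enzyme or leave the tube overnight, reasoning that an unstructured end must already be a good substrate. That may gain some product, but it also invites hydrolysis and leaves the likely cause in place. Sortase can work poorly on a motif that directly follows several acidic residues, even in a mobile chain.

1. Confirm the cluster by looking at approximately five positions upstream of the motif. Your description suggests that they are strongly acidic.
2. Remake the construct with one glycine separating those positions from the motif. This change should matter most, and it suits your need for a near-native product. Leave the standard extra glycine downstream too. Reserve a ten-residue spacer of glycine and serine for cases where speed outweighs sequence fidelity, such as an unstable protein.
3. Try the new and old versions on a small scale at room temperature. A suitable starting mixture contains 50 µM substrate, 10 µM heptamutant sortase and 50 mM NaCl at pH 6.8. Collect time points at 30-minute intervals through four hours. Budget hours for one glycine and tens of minutes for the long spacer. A quick, cold incubation could make a good design look like a failure.
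4. Supply the partner you really mean to attach, in the amount you can afford at scale. Those time budgets apply to 10 mM triglycine, and a scarcer partner may not react as fast or as fully.
5. Deconvolute each spectrum and pool solvent adducts, such as the +41 Da acetonitrile peak, with the species they belong to. Divide the product area by the combined areas of product, remaining substrate and hydrolyzed material. Stop when product no longer increases.
6. Check the purified conjugate beside the natural protein, using a spectrum or an activity assay.

Support for this fix covers only a narrow range of substrates and conditions, and the mechanism is unsettled. Let your own time course set the final protocol.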